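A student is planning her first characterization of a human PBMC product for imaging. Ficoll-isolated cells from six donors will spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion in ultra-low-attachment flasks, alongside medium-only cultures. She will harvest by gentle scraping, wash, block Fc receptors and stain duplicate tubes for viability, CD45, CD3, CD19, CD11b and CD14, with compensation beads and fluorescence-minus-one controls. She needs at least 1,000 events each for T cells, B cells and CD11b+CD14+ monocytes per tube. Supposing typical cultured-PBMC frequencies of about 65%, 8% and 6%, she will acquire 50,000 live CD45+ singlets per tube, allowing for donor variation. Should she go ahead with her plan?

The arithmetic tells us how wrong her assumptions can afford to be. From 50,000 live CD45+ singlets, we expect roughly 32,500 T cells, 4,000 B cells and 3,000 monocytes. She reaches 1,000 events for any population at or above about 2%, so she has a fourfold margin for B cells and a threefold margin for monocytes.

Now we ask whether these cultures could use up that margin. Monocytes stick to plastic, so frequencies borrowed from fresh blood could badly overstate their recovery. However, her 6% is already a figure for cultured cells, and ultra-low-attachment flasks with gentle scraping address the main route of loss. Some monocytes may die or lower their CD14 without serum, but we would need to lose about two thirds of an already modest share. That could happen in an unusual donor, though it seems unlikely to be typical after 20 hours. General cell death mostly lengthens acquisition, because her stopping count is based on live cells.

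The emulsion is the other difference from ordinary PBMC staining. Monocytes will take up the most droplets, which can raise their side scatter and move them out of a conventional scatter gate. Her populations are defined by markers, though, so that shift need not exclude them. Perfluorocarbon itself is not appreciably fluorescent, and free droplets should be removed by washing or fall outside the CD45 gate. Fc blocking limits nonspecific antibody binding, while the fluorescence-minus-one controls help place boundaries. All of that assumes the loaded monocytes reach the tube and still display CD14. Can we count on that after 20 hours of engulfing droplets? Sustained phagocytosis can make cells stickier and draw surface receptors inside, so they could stay behind even on low-attachment plastic, or arrive too dim for her gate. Both effects lower the count, and her 6% comes from cultures that face neither. Lymphocytes would fill the quota and viability could look normal. The medium-only cultures would reveal the loss, but could not supply the missing events.

We cannot calculate the size of this effect, and nothing limits it to threefold. If only one monocyte in ten were recovered and recognized, she would record about 300.

She should therefore not rely on 50,000 events. I would first pilot paired labelled and unlabelled cultures from about three donors, comparing monocyte frequency and absolute yield to decide how many cells to stain. She should then acquire until both the monocyte and B cell gates hold 1,000 events, allowing for several hundred thousand live events per labelled tube. If many monocytes are missing, those remaining may not be representative.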